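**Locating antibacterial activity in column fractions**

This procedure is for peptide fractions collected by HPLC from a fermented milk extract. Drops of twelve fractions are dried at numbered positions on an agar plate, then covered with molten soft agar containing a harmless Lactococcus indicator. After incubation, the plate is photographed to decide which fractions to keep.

1. Record all clearing, however ragged or remote. Pouring may wash poorly diffusing peptides across the surface, so streaks and islands can be true activity.
2. Do not choose fractions by position alone, because an inactive one may lie downstream of an active one.
3. Retest each fraction alone, spotting about 5 µl onto seeded agar that has already solidified. This removes the flow. Include a solvent blank, since acid can inhibit growth.
4. Repeat the original layout, pouring from the opposite edge. Displacement is not firmly established, but redirected streaks would support it.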